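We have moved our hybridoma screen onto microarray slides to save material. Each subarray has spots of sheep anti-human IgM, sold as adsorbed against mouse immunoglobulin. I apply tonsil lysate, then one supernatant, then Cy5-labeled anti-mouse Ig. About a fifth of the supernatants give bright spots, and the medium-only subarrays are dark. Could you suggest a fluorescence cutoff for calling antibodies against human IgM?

No cutoff on this scan can establish specificity. The sheep antibody may hold mouse IgM directly, since adsorption on mostly IgG material can leave antibodies to shared μ-chain epitopes. An irrelevant IgM could then outshine a real binder while the medium controls stay dark.

The main fix is a second readout that cannot see IgM. Print slides with F(ab')2 anti-human IgM and probe duplicate subarrays with labeled protein G and your current detector. You need the fragments because protein G binds whole sheep IgG. An Fcγ-specific anti-mouse conjugate should also serve if it passes the controls below.

This artifact is only sparsely documented, so test your own serum. Apply irrelevant mouse IgM and IgG at culture concentrations, with and without lysate. Capture spots that light up with IgM alone reveal the problem. The new readout should leave those dark and still detect a known mouse IgG against human IgM.

Then call lysate-dependent, double-positive samples candidates, and confirm them on purified antigen and IgM-positive and IgM-negative cells. Isotype the remaining hits to rescue weak IgG, and assess any wanted IgM on directly printed antigen.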